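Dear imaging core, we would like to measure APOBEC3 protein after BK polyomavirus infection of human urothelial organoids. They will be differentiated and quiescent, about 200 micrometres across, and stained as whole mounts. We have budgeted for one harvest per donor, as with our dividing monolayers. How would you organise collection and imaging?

You are moving to a potentially slower system with only one chance to observe it. Carry over the old schedule, and a response still developing will be logged as missing. Tumour vaccine screens in mice can lose good antigens this way, by counting T cells at the antiviral peak, weeks before the wanted response has built up.

Monolayer timing could likewise make your organoids seem unresponsive. Intact ureter needs about 21 days, and can show abundant viral protein but almost no APOBEC3 at 14. The signal accompanies extrusion of damaged cells, mostly in their virus-negative neighbours.

Organoids may differ, so first spread one donor's material across days 14, 21 and 28, with healthy matched mocks. We'll co-label VP1 and APOBEC3 and score the neighbours separately. Schedule the remaining harvests for when extrusion is active and the surrounding epithelium is intact.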